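Anyone fishing for the RNAs that a small molecule binds would assume that the probe's capture tag is just a handle. Yet I read that building desthiobiotin into a light-activated probe can bury the true target in background, probably because the tag or its linker grips RNA weakly. So something added purely for detection can join in the binding.

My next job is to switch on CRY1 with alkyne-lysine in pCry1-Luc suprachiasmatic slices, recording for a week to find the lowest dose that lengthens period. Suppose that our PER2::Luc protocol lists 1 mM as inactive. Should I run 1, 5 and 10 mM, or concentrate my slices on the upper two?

That listing would also come from a molecule altered for detection, with contacts that may have changed. Luciferase corresponds to the capture tag, and PER2, which binds CRY1, to the probe. The analogy gives no direction, and altered binding is untested here. But the fusion line does respond less to CRY1, so trusting it would put my threshold too high.

I'll keep 1 mM. With native PER2, I should provisionally expect nearly an hour of lengthening there, and up to double the fusion line's response at higher doses. Powering for a cautious 0.6 h with an SD of 0.5 h means 15 slices per group. I'll refine that by piloting both lines with one virus batch.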